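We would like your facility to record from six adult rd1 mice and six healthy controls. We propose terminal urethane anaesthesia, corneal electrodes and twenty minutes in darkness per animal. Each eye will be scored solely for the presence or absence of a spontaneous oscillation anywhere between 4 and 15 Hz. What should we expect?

Your protocol exposes a working circuit to an agent needed only for the recording, and such agents can change the activity observed. Some calcium indicators, for example, make the brain cells they monitor more excitable. Urethane does affect the rd1 rhythm, giving a narrow peak at 7-8 Hz where ketamine/xylazine gives a broad one at 10-15 Hz.

That misleads people who need the frequency or width. You need only detection, for which urethane works well, since the peak remains prominent and falls inside your window.

We will therefore run the protocol as written. We will average spectra from artefact-free five-second epochs and confirm, as always, that any peak does not follow breathing or heartbeat. Expect a clear oscillation in the rd1 eyes and none in the controls.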